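A treatment's effects can spread beyond the job we chose it for.

Take bafilomycin, used to halt digestion in lysosomes. The pump it inhibits also acidifies the Golgi, so prolonged treatment can leave a protein there, probably by stalling its exit. You then underestimate its normal delivery to lysosomes.

Or take iodide, given repeatedly to flower buds to scavenge hydrogen peroxide. The petals' superoxide signal climbs, and nobody knows why. Misshapen cells might be due to either oxidant. Each experiment changes two things while naming one.

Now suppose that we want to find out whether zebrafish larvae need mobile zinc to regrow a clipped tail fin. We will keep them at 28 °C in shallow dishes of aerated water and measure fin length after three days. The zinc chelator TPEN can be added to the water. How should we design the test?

Again we'd be reading a single cause from a treatment that may move several. Our counterpart to superoxide is copper, and if fins need it, we'll exaggerate zinc's importance.

Here the chemistry is known. With oxygen present, TPEN wins tightly bound Cu(I) by trapping it as Cu(II). Zinc loading shuts that route too, so rescue identifies neither metal.

In larvae this is a suspicion to test. Titrate for survival, then compare vehicle, TPEN, the permeant Cu(I)-selective chelator PSP-2, and PSP-2 carrying equimolar Cu(I). Measure larval metals to verify depletion. If copper matters, free PSP-2 should impair regrowth and the loaded form should spare it.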